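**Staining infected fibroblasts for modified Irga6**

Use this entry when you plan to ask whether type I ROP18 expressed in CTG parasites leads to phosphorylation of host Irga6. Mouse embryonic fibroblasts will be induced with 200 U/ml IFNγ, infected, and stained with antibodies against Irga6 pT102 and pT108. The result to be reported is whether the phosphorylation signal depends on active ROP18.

Experiments on how much Irga6 these parasites accumulate need 0.3 U/ml IFNγ, because routine induction obscures the reduction caused by ROP18. Here the readout is phosphorylation, which is clearly detectable at 200 U/ml, so the standard conditions apply.

1. Induce all cultures at 200 U/ml. A dilution series is unnecessary for this question.
2. Infect parallel coverslips with the active ROP18, ROP18-D394A and empty-vector CTG lines. The inactive version separates catalysis from the mere presence of the protein.
3. Validate both antibodies on Irga6-deficient cells treated the same way. Any staining there comes from something other than Irga6.
4. Process the samples together and keep microscope settings fixed for each antibody, so that signals can be compared directly.
5. Read the active line against both controls. Weak pT108 staining is expected on control strains and does not mean that the assay has failed.
6. If specific staining is clearly stronger with the active kinase, record ROP18-dependent phosphorylation of Irga6 and keep the same dose for your replicates.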